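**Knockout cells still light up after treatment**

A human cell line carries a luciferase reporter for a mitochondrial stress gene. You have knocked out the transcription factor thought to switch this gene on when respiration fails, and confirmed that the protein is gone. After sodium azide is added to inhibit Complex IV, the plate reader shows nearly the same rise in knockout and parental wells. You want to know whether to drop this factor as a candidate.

Keep the candidate for now. Azide might also reach the promoter by another route, hiding a real relay. Repeat with antimycin A and rotenone. For each compound, divide the knockout's rise over untreated wells by the parental rise, using linear values. Low ratios with both selective inhibitors implicate your factor. Then give azide to cells lacking Complex IV, comparing against their own untreated signal, which may already be high. Continued induction reveals another route. Such masking occurs with cyanide in *Candida albicans*, but your cells need their own controls.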